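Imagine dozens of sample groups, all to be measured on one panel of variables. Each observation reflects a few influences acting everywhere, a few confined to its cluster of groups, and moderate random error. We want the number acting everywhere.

For group i in cluster k, write Xᵢ = FᵢCᵀ + GᵢSₖᵀ + Eᵢ, with scores F and G, common loadings C, specific loadings S and error E.

Separate fits estimate C repeatedly, and those estimates often miss .95 congruence even when optimally rotated. So estimate C once, minimizing squared error across all groups.

Freeing a truly common component gains little fit, although merely similar ones sometimes behave likewise. Counting this way usually succeeds in simulations given the total, but only half the time otherwise. Therefore fix the total, free components successively, and count those left when gains level off.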